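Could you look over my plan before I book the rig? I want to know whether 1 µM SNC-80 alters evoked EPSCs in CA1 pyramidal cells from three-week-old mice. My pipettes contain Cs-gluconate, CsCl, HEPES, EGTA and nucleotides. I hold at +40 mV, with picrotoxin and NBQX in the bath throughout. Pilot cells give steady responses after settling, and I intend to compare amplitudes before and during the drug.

Your design is suitable. The internal becomes a concern when an opioid is tested on AMPA currents. Dialysis then removes the polyamines that restrain calcium-permeable AMPA receptors, so EPSCs can grow beforehand and conceal enhancement. Including 100 µM spermine guards against this, even at −70 mV.

Your bath contains NBQX, however, so AMPA receptors are blocked and you are measuring NMDA currents. That source of occlusion is absent, and you can keep your solution.

Let each cell settle, collect a stable baseline, apply SNC-80, and compare amplitudes after 10–20 minutes. Monitor series resistance and interleave vehicle cells, because NMDA currents can run down. Confirm the current's identity with AP5 at the end, and test any drug effect against a δ antagonist. If drug and vehicle cells behave alike, report no detectable change in NMDA EPSCs.

That conclusion would not cover AMPA currents. Labs disagree about their enhancement by opioids, so if you study them later, check by comparing internals with and without spermine from break-in.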